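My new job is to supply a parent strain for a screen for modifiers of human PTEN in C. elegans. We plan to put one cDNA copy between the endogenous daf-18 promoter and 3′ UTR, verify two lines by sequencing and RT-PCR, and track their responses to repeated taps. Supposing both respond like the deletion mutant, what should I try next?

All our checks stop at nucleic acid, while the behavior needs protein. A transplanted coding sequence can pass them and still be inadequately expressed, and a second line merely repeats the same design.

PTEN between these native flanks does act like a null despite being transcribed, perhaps for lack of protein. If I blamed incompatibility with worm partners, I'd abandon a screen on a protein that can substitute at single copy.

So I'd next overexpress the cDNA in neurons from an extrachromosomal array, where rescue would point to the knock-in's expression design. Meanwhile I'd rebuild in the layout that moves tap responses toward wild type: daf-18 promoter, GFP::T2A, PTEN with its stop codon, unc-54 3′ UTR, and the selection cassette retained downstream. Changing the UTR alone isn't known to suffice, so I'd take every element, then test against wild type and a matched null on one day.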